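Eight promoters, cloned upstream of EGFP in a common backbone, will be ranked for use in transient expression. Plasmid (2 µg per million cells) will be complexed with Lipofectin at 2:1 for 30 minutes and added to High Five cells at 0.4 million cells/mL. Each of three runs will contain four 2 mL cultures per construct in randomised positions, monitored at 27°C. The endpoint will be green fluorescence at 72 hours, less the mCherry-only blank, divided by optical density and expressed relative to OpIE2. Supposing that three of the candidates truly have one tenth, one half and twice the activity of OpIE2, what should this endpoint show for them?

Suppose we got the ranking wrong while the blanks and OpIE2 looked normal. The step those controls cannot see is DNA delivery to the other cultures, since optical density corrects for biomass but not uptake. To make our half-strength promoter tie with OpIE2, we would need a consistent twofold delivery advantage. With the same cells, backbone, dose and lipid ratio, we would expect differences of roughly tens of percent, which largely average out over twelve randomised cultures in three runs.

A poor or misquantified plasmid preparation would not average out if we reused it. However, comparably purified plasmids rarely differ twofold in delivery, and nothing here suggests that these do.

We might also lose accuracy at the extremes. The weakest signal is most sensitive to blank subtraction, but OpIE2 is strong in High Five cells, so a tenth of it should remain measurable. Doubling expression is unlikely to exhaust the cells' capacity.

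We should therefore see about 0.1, 0.5 and 2 relative to OpIE2, in the correct order, with the greatest proportional uncertainty on the weakest. These values reflect EGFP accumulated per unit biomass over 72 hours, which suits the intended ranking.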